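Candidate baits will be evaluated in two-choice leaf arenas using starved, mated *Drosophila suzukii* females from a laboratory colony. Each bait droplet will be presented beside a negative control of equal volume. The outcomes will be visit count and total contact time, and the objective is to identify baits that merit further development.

Each bait will be assessed separately against plain agar and against topped-up water, and the two controls will also be paired directly, with about eight arenas per pairing. One control alone could mislead, because such females visit and occupy agar far more than water, for undetermined reasons, and food does not always clearly exceed agar.

Differences will be estimated within arenas, with no subtraction across pairings. Failure to beat agar will not count as equivalence. Water will be retained if the controls draw similar responses. Wherever their verdicts differ, both will be reported.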